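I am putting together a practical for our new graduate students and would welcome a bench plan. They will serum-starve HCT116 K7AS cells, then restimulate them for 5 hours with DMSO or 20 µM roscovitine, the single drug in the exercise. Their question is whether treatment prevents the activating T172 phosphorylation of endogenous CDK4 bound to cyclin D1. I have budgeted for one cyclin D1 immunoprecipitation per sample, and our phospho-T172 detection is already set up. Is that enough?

Yes, it is enough. A lone cyclin D1 pull-down becomes a problem when these cells receive palbociclib. Phosphorylation and activity then persist in that pull-down while falling in a p21 pull-down, as repeated but unquantified blots show, and you would need both pull-downs plus phospho-pRb in lysate. Your drug is roscovitine, which does make cyclin-bound CDK4 lose T172 phosphorylation in HCT116 cells. It fails on its own in p21-null HCT116, but your line has p21. The usual procedure therefore applies.

1. Seed matched dishes and starve them together. Keep one unstimulated dish to show the starting level of phosphorylation.
2. Give the other dishes serum with either 20 µM roscovitine or an equal volume of DMSO. Add the drug together with the serum and leave it in throughout stimulation.
3. At 5 hours, wash the cells in cold PBS and lyse them on ice in a non-denaturing buffer containing protease and phosphatase inhibitors. This preserves both the complexes and the phosphate you want to detect.
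4. Clear the lysates and adjust them to equal protein concentrations. Save a little of each as input.
5. Immunoprecipitate cyclin D1 and wash all the beads identically. Include one control IgG precipitation for the class to reveal nonspecific binding.
6. Detect phospho-T172 CDK4, total CDK4 and cyclin D1 in the precipitates. Have the students judge phosphorylation against the CDK4 recovered, because a smaller precipitate also gives a weaker band. The starved sample may contain little complex.
7. Compare roscovitine with DMSO across independently treated dishes. If the expected loss is missing, check the drug stock, its time of addition and the detection.

Keep your budget at one pull-down per sample. Where CDK4 is recovered but its T172 signal falls, the students should conclude that roscovitine reduced activation of cyclin D1-bound CDK4.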